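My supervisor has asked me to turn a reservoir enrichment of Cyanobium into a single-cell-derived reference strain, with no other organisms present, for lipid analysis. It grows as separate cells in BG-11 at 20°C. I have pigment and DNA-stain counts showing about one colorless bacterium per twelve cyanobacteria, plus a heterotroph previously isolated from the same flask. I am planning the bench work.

I should spot nearly single cells onto a 0.2 µm filter over live helpers and dry the spots completely. Pour plating could let swimmers reach my colonies, while liquid dilution could strip away needed partners. This approach comes from marine strains, so its success in freshwater is something I must check.

I'll mix our heterotroph at 100,000 cells/mL into 0.3% low-melting-point agarose in BG-11 at 35°C. When it has set, I'll add the membrane and straight away pipette 10 µL drops averaging 1.25, 2.5, or 5 Cyanobium cells. They get 30–60 minutes of sterile airflow, until no liquid remains for contaminants to swim in. Dissolved compounds can still cross from below.

Undiluted spots and pour plates will be my controls. If only those grow, I'll switch helpers. After about six weeks, I'll compare colonies with input. Roughly 29% empty spots at 1.25 cells would support single founders, while mostly empty spots would leave doubt. Before extracting lipids, I'll require clear freshwater test broth and no stained cells lacking chlorophyll.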